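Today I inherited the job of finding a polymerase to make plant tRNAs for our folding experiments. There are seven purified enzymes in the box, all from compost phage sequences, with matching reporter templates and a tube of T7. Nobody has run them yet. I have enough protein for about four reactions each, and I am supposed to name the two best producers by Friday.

Ordinarily I would use T7 buffer throughout, but that could make an enzyme that prefers mild acidity look two to six times worse than it is. Even pH 7.0 could miss most of a peak at 6.5. I cannot assume these enzymes have one, since few examples are known, so I will check before eliminating any. I will run each, and T7, in MES at 6.5 and HEPES at 7.5, then dilute into the same neutral dye buffer. My shortlist will use each enzyme's best blank-subtracted signal divided by T7's best.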